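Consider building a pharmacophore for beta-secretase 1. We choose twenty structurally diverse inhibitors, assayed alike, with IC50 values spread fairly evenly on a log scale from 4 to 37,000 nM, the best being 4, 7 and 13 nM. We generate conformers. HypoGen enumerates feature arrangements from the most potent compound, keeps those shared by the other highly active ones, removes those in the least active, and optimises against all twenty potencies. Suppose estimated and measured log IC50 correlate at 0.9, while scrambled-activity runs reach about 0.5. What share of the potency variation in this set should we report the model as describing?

Let's put the scale on the board first. From 4 to 37,000 nM is almost four log units. Twenty evenly spread compounds give a standard deviation of roughly 1.2 logs and a total sum of squares near 29. A correlation of 0.9 leaves 19% of that, about 5.5, as residual, or roughly half a log per compound. Typical scatter within one assay is perhaps 0.2–0.3 logs, so the fit isn't implausibly tight.

Could one compound be carrying it? An extreme compound sits two logs from the mean and contributes about 4 of our 29. If we remove it, even supposing it was fitted perfectly, the squared correlation only slips to about 0.78. For one point to dominate, we would need an isolated potency far from a cluster, and our even spread excludes that.

The best compound also seeds the candidate features, so we should check that it doesn't act alone. With the usual uncertainty factor of three, the highly active group extends to about 36 nM, so the 7 and 13 nM compounds also constrain them. The usual inactive cutoff, 3.5 logs above the best, falls near 13,000 nM, so the subtraction step has compounds to work with too. All twenty then shape the optimisation. A different lead might change some features, but there is little reason to think one molecule creates the correlation.

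Could the search manufacture the fit? The scrambled runs measure that, and reach a squared correlation of about 0.25, far below ours. We treat this as a chance benchmark and don't subtract it from the descriptive fit.

So we report that the model describes about 81% of the variance in log IC50 among these twenty training compounds, quoting r = 0.9 alongside about 0.5 for scrambled activities. Predictive performance on new inhibitors is a separate figure that would need an external test set.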